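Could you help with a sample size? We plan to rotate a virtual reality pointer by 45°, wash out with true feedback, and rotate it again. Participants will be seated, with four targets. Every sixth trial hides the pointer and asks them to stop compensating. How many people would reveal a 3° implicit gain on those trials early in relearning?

Before counting people, look at your reliance on something being switched off. Switches often leave a remainder, which matters wherever circumstances magnify it. In one mouse line, a drug-controlled DNA-editing enzyme acts in the thymus without the drug, and if the edit releases growth, the organ enlarges fatally.

Your switch is an instruction, and the magnifier is rapid recall of the aiming strategy. In rotated reaching, some aim probably survives on such probes, and I'd suspect your pointer too. Just 15% of an extra 20° would supply your whole effect, and more participants would only estimate that bias more precisely.

Pilot a version without switching: clamp the pointer's path 15° off target, tell people to ignore it, and end each exposure with ten no-feedback cycles. A gain confined to your probe version would suggest leakage. Size the study from the clamped pilot, using a two-sided test. Because washout feedback can itself weaken relearning, also budget for a first-exposure group given equal practice with true feedback.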